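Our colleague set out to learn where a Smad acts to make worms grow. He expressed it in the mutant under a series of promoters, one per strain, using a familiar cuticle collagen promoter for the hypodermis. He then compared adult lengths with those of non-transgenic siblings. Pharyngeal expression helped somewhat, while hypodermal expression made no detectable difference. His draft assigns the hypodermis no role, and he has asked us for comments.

Testing one standard promoter per tissue is customary, but it confuses a construct's failure with a tissue's irrelevance. Even with proven hypodermal activity, rol-6 and dpy-7 drivers sometimes leave Smad mutants short. He should repeat the test using elt-3, then measure pharyngeal rescue in the presence and absence of his unsuccessful construct. That construct may add considerable length in combination, which would undermine his conclusion. Because findings vary among laboratories, he should also confirm the promoter ranking with one cassette in one mutant background.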